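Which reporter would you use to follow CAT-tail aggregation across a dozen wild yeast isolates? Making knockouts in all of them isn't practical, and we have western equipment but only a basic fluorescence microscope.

I would use a lysine-free, HA-tagged Protein A ZZ domain followed by a hammerhead ribozyme and in-frame GFP, and read it by western. Ribosomes stall at the cleaved mRNA end, and Ltn1 cannot efficiently ubiquitinate a chain without lysines, so CAT-tailed protein can aggregate without any knockouts. Avoid poly(A) stalls and FLAG tags, which bring lysines back.

ZZ tolerates lysine-to-arginine changes, whereas lysine-free GFP accumulates poorly and, stalled at rare arginine codons, can be tailed without giving visible aggregates. How much the carrier and stall each matter is uncertain, so keep ZZ and the ribozyme together.

Express it from a strong constitutive promoter such as TDH3, since galactose induction varies among isolates. Use a centromeric plasmid with a drug marker, selecting on about 100 µg/mL nourseothricin or 200 µg/mL G418, and test each parent's sensitivity first. Integrate at HO if expression is erratic.

Harvest three transformants per isolate in mid-log phase. Clear lysates gently, around 500 g for 3 minutes, because a hard spin pellets the aggregates, and transfer the stacking gel too. Tailed protein runs just above the monomer and aggregates smear near the wells. Compare aggregate with total reporter signal in each lane.

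Pilot in wild-type, ltn1 and ltn1 rqc2 lab strains to confirm that the smear forms with Ltn1 present and depends on Rqc2. Include a stop-codon control in each isolate, first checking that it is about as abundant as its lysine-containing version.

A cellulose acetate filter trap is handier for many samples once validated. GFP foci are useful as supporting evidence, but ordinary GFP stalling reporters are usually degraded too efficiently when Ltn1 is present.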